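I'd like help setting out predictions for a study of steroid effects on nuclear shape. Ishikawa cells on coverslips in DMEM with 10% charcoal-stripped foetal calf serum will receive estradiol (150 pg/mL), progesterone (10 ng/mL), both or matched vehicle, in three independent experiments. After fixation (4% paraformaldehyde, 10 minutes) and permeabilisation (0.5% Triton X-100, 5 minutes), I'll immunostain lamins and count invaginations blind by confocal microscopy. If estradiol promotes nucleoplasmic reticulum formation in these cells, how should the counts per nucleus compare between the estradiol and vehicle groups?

Your estradiol starts at about 0.55 nM. Some will bind serum proteins, and a little will stick to plastic or be converted to estrone. Since the receptor responds at roughly 0.01 to 0.1 nM, nearly all of it would have to become unavailable to abolish the effect, which is unlikely in 10% serum.

At the receptor, the question is whether vehicle cells are already stimulated. Stripping removes most serum steroids, although phenol red, if your DMEM contains it, adds weak estrogenic activity. That would have to nearly saturate the response to hide the difference. Some narrowing is more plausible, and phenol red-free medium avoids it.

Once formed, the invaginations must survive staining. Triton extracts membrane lipids, but the fixed lamina stays behind, and that is what you label. You will miss very fine or lamin-poor tubules in both groups, lowering the absolute counts without reversing the comparison.

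If the hypothesis holds, you should therefore see more invaginations per nucleus with estradiol than with matched vehicle. Expect a nonzero vehicle baseline and overlapping distributions, with the estradiol mean shifted upwards across experiments. The hypothesis predicts that direction but does not fix the size of the increase.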